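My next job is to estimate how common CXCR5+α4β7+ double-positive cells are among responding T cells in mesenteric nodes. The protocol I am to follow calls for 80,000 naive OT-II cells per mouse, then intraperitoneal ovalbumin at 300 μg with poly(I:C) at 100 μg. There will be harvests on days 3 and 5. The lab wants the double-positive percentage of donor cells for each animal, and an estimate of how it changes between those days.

Seeing α4β7 and day 3 together makes me stop and think about cell number. With this immunization, transferring 50,000–200,000 OT-II cells raises the overall α4β7+ donor fraction in day 3 mesenteric nodes above what 5,000 cells give. By day 5 the doses look alike. If the overall fraction were my endpoint, I would add a 5,000-cell group to the early harvest and report the difference between doses.

But I am being asked for the CXCR5+α4β7+ frequency. In nodes, that shows no detectable dose dependence on either of my days, and the same goes for CXCR5+ cells as a whole. My cells, antigen dose, adjuvant and route are the ones for which this is known, and 80,000 sits inside the standard range. An extra group would spend mice on a problem this endpoint doesn't have, and shrinking the transfer would cost me donor events. So the ordinary procedure is the one I want.

1. I'll isolate naive, congenically marked OT-II cells and transfer 80,000 into each recipient.
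2. I'll assign mice at random to the two harvest days and give them all 300 μg ovalbumin plus 100 μg poly(I:C) intraperitoneally.
3. At each harvest, I'll stain mesenteric node cells for viability, CD4, the donor marker, CXCR5 and α4β7, keeping the instrument settings consistent.
4. I'll gate live, single donor CD4 cells and set the two receptor boundaries with fluorescence-minus-one controls.
5. For each mouse, I'll calculate 100 × double-positive donor cells ÷ all donor cells.
6. I'll report each day's mean, then the day 5 mean minus the day 3 mean with its confidence interval, stating the transfer size.

The protocol stands as written, and I'll book mice for the two 80,000-cell cohorts.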